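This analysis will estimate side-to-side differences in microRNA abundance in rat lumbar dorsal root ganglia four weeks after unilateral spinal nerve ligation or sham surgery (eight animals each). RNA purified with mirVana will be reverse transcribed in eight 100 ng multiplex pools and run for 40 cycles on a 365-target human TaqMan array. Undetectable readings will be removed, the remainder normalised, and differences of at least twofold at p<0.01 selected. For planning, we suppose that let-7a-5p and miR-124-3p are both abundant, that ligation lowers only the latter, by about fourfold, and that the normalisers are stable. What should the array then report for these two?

My first question is what human assays will do with rat RNA. The stem-loop primer depends on the microRNA's 3′ end, and the PCR primer and probe depend on its sequence, so mismatches could weaken or abolish detection. That matters for some of the 365 targets, but mature let-7a-5p and miR-124-3p are conserved between human and rat. There is no species mismatch to distort these two, and a constant difference in detection of end variants would largely cancel between sides.

Next I wonder what else the reagents pick up. The let-7a assay can respond somewhat to close family members, but a false twofold change would need a relative to contribute substantial signal and also change sharply. With let-7a itself abundant and stable, that is unlikely.

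Then I look at what the handling discards. The mirVana filter retains small RNAs when used as directed, and both sides undergo the same extraction and the same reverse transcription pool for each target, so recovery and priming biases should divide out. Removing undetectable readings could hide a fall in a scarce microRNA by dropping its lowest values. Here, however, a fourfold fall costs only two cycles. An abundant target starting at roughly cycle 20 to 27 would remain well within range, so neither should lose readings.

I therefore expect let-7a-5p to show an injured-to-opposite-side ratio near 1 and not be selected. I expect miR-124-3p to come up about two normalised cycles later on the ligated side, giving a ratio near 0.25. With eight animals and ordinary scatter, it should pass both the twofold and p<0.01 criteria. Both microRNAs should have ratios near 1 in the sham animals.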